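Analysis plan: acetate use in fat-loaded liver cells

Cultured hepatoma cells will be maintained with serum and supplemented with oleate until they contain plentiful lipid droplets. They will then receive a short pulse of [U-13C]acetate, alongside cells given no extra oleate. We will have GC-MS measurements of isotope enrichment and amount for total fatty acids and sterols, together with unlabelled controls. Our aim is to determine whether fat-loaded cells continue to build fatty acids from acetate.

Stored fat could dilute new label below detection even if synthesis continues unchanged, so flat enrichment will not be interpreted as shutdown. We will first divide an independent estimate of incorporated tracer carbon by each pool's total carbon. If that predicted excess approaches control scatter, parallel cultures will receive [1-14C]acetate, which has negligible natural background. After transesterification and thin-layer separation, we will divide band dpm by medium dpm per nmol of total acetate and normalise to time and cell number. Undetectable 13C enrichment will supply only an upper bound for comparison.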